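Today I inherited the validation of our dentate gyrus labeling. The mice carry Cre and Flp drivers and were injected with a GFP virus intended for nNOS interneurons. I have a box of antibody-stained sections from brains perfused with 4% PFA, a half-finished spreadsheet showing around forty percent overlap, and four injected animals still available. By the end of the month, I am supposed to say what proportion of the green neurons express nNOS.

Finishing the spreadsheet would only tell me how many cells remain stainable after strong fixation. That treatment can hide nNOS, perhaps in half the somata I could otherwise detect. I need new tissue fixed both more weakly and briefly, since I cannot count on a shorter 4% step.

I will skip perfusion, dissect after deep anesthesia and decapitation, and put blocks into 1% PFA in 0.1 M phosphate buffer, pH 7.4, at 4°C. No duration is established, so I will try one, two and four hours and keep the earliest that preserves GFP and structure right through. Matching blocks will go into 4% and share the staining run, because the expected improvement rests on little evidence.

For each mouse, my figure will be double-labeled somata divided by all green somata, times 100. Pyramidal staining elsewhere in the section is expected and cannot define background. I will confirm overlap in thin confocal planes and note cells with positive processes but blank somata, which my figure will miss. Any judgment about leakage must wait for this comparison and for injected controls lacking either recombinase.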